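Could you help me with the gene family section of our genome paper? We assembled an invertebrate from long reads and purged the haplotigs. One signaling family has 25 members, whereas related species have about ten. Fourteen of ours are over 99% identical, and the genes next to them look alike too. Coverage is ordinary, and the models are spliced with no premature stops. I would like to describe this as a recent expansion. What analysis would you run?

Start with those similar neighbors, because they suggest that the repeated unit is much bigger than your gene. It could be a host segment, but it could also be a large endogenous DNA virus carrying one family member. Both can give spliced, intact models at ordinary coverage.

First, recover the whole unit. Check existing virus and repeat libraries. If nothing fits, gather genomic BLASTN hits to the shared region and extend their consensus outward until you reach both ends, ideally with three loci supporting every stretch. Keep contigs without viral resemblance, or you may lose the host-like portions.

Second, annotate it, allowing for introns, and run protein and profile searches for viral polymerase, capsid and envelope genes.

Third, count it. Align the consensus to the assembly and divide the total nonoverlapping matched bases by its length. Half the number of element-host junctions gives a second estimate. See whether these approach fourteen, and check each gene's coordinates against the matches.

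If the unit is viral, report its genes separately and leave ambiguous fragments unresolved. Screen the relatives likewise, then ask whether any expansion remains.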